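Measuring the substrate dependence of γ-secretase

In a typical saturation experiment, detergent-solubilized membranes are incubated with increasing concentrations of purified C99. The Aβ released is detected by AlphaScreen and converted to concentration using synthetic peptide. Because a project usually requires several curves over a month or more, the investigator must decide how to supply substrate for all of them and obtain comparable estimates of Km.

Purify C99 for each run and use it immediately. Flash-frozen substrate, particularly after a week at −80°C, can remain very active at saturation while giving erratic or stepped signals at low concentrations, which undermines Km. Aggregation is the inferred cause, although the evidence comes from one laboratory. Synthetic standards miss the effect, so serially dilute real low-substrate reactions and read them against standards containing equal C99. Concentration multiplied by dilution factor must remain constant within replicate error. If no dilution range satisfies this condition, repeat with newly purified substrate.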